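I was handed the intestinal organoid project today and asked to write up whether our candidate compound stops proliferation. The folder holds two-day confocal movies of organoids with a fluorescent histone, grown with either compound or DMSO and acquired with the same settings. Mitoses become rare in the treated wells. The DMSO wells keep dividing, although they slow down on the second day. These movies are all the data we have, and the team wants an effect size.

These counts come from cells that were scanned with a laser again and again while sitting in the compound. If it absorbs that light or weakens their stress defenses, they could suffer more than the DMSO cells at identical settings. Subtracting the control would leave that extra harm in my estimate. The slowdown in DMSO makes me more uneasy, although I have no direct evidence yet.

I therefore need twin plates from each passage, both with compound and DMSO wells. One gets filmed and one stays in the incubator. At 48 hours I'll pulse both with EdU, fix them and count the labeled fraction.

For each plate I'll take DMSO minus compound. The incubator value is the effect the team wants, and the filmed value minus that one estimates the contribution from imaging. I'll calculate intervals across independent passages, since cells within an organoid aren't independent.

If the incubator interval excludes any useful inhibition, I'll call the effect imaging-dependent. Meanwhile, my draft will say "fewer mitoses during live imaging, possibly reflecting increased sensitivity to it."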